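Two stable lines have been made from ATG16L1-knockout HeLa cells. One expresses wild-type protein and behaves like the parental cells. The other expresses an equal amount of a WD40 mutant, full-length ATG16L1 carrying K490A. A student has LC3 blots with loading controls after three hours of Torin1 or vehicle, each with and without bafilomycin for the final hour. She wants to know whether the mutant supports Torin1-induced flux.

An LC3-II band reflects the starting amount, plus production, minus degradation. Call the amount at bafilomycin addition A, production during the final hour P, and lysosomal loss D. Without bafilomycin, the band represents A + P − D. With it, the band represents approximately A + P. Their difference estimates D, the flux.

Interpretation becomes harder when WD40 sequence is deleted. Removing one repeat breaks the propeller, drives P toward zero, and can prevent FIP200 binding although its site remains. Removing the entire domain is milder, but can postpone production by hours and suppress basal turnover, which one stimulated endpoint may miss. Evidence differs across labs, so anyone using deletions should check timing and resting turnover in their own cells.

This mutant, however, is K490A. It keeps all seven repeats and is expected to spare Torin1-induced lipidation, so the ordinary calculation applies.

Divide each LC3-II band by its loading control, then subtract the value without bafilomycin from the value with it. Compare both lines across replicates. If Torin1 raises the mutant's flux above vehicle, it supports induced flux.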